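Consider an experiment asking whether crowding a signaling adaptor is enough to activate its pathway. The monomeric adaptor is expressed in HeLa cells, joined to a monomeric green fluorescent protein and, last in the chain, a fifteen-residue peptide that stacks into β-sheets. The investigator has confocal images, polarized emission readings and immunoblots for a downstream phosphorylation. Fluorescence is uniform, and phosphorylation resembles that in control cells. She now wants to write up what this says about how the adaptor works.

Data like these arise from two processes. A peptide such as Y15 first draws molecules into fibrils, where energy transfer between fluorophores depolarizes their emission. Contacts between cargo molecules then appear to cross-link the fibrils into visible puncta. Uniform fluorescence can mean that either process is missing, and the blot tests the hypothesis only if the first has occurred.

This construct is doubtful on both counts. A tag that ends the chain can assemble weakly, and monomeric cargo may remain diffuse even when assembled.

The most important remedy is to rebuild it. Place the intact fifteen-residue tag at the N-terminus, followed by a short glycine linker and the cargo. Alternatively, retain the present order and append an HA epitope after the tag. Support for this rule is limited and does not extend to other tails or tag classes, so compare both designs with the original in equally expressing cells.

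Next, establish assembly. Include an untagged fusion and one with a strand-breaking proline at the center of the tag. Remove the background of untransfected cells from the parallel (I∥) and perpendicular (I⊥) intensities, then compute the anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting for detector bias. In diffuse cells, a clear fall suggests unresolved clusters, whereas a control-like value directs attention to tag placement and expression. Verify the finding by sedimenting lysates or co-precipitating two differently labeled fusions.

If the hypothesis concerns large bodies, supply tagged tetrameric Azami-Green as a scaffold and give the tagged adaptor another color. Granules built on superfolder GFP are mainly nuclear and need an export signal to serve in the cytosol.

Only then should phosphorylation be measured again. The conclusion will apply to solid-like assemblies, since these structures barely exchange their contents and cannot model liquid condensates or reversible signaling.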